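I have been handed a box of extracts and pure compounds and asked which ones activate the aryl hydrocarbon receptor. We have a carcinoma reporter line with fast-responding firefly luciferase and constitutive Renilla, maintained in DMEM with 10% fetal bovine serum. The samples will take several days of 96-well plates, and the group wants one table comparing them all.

Most people would dilute everything into fresh growth medium, and that was my first thought. But DMEM alone can push this reporter some two hundredfold above phosphate-buffered saline (PBS), and wrapping the bottle in foil won't prevent it. Fetal serum might quench a third of that or almost everything. I would miss weak samples and couldn't compare days.

So I'll seed a day ahead, rinse gently, and add 100 µL of treatment in warm calcium- and magnesium-free PBS. I need pilot dilutions for non-toxic, unsaturated doses, and matched solvents. Vehicle, samples and a known agonist go in triplicate, with and without the antagonist CH-223191 at 10 µM. After four hours at 37°C, I'll make sure the cells are still attached, lyse them, and express firefly/Renilla relative to mean vehicle.

My table needs a second column for pure adult human serum, another quiet fluid, because agonists can swap places there.

The supporting evidence is sparse, so I'll track vehicle in all three fluids across days. I want a low, steady baseline that the antagonist hardly touches.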